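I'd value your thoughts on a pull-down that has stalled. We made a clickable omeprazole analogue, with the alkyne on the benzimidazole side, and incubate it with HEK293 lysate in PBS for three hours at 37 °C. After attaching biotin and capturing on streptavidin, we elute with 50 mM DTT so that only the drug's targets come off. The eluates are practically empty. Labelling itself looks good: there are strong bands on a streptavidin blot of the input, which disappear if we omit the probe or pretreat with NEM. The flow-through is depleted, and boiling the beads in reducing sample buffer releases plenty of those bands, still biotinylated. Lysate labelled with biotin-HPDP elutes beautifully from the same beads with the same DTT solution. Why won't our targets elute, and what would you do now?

Your captured adducts are probably not disulfides. Biotin stays on the proteins after boiling in reductant, which should cleave even a buried disulfide, and the HPDP control shows that the elution works.

The familiar disulfide route is acid-promoted and slow in PBS. At neutral pH, omeprazole-type drugs can instead form cysteine adducts that resist DTT. The linkage isn't certain, but cysteine probably attacks benzimidazole C2, often with loss of the pyridine portion, leaving a stable thioether that retains your alkyne. Alternatively, copper can couple free alkyne probe to thiols during the click reaction, which would also be probe-dependent and NEM-sensitive. Any real disulfides may have been lost if your click mix contains TCEP.

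I'd stop relying on DTT elution and do this:

- Identify targets by on-bead trypsin digestion after stringent SDS and urea washes, with no-probe and tenfold omeprazole competition controls. Competition helps establish that the parent drug shares those targets.
- Add 20 mM NEM after probe incubation, then precipitate to remove free probe before clicking. Include a zero-time sample. Bands that persist and build with incubation indicate real labelling, while their loss implicates the click step.
- For intact proteins, use a Dde biotin azide and elute with 2% hydrazine. For site mapping, use a DADPS linker and 10% formic acid, so the adduct mass can test the mechanism. Search for both benzimidazole-only and two-ring adducts, calculating the shifts from your probe plus the linker remnant.

To look for disulfide targets too, click without TCEP and compare reducing and nonreducing blots.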